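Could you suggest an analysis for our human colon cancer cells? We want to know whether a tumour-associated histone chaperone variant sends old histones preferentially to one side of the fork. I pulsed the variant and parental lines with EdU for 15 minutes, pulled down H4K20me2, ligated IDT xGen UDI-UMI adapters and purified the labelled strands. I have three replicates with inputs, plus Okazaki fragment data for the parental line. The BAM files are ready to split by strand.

Your adapters change how you should read that split. With xGen UDI-UMI, SCAR-seq reads are reported to be complementary to the captured strand. The familiar forward-minus-reverse score would therefore give your variant a bias of the correct size on the wrong side of the fork.

1. Split fragments by read 1 into forward (F) and reverse (R), and inspect your scripts for an existing strand swap so that you correct only once.
2. Normalise and smooth each track, subtract its stranded input, set negatives to zero and remove poorly covered windows.
3. Compute **(R − F)/(R + F)** and average it around your Okazaki-defined initiation zones. A rise from negative on the left to positive on the right means that old histones prefer the leading strand.
4. Prepare H4K20me2 libraries from MCM2-2A mouse stem cells with the same kit, and run the same scripts against mouse references. Expect strong leading-strand bias. If you see lagging-strand bias, your sign is backwards.

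Please keep that last step. The adapter behaviour comes from a methods note citing the manufacturer, and your Okazaki data cannot verify it, because the variant's true preference is unknown.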